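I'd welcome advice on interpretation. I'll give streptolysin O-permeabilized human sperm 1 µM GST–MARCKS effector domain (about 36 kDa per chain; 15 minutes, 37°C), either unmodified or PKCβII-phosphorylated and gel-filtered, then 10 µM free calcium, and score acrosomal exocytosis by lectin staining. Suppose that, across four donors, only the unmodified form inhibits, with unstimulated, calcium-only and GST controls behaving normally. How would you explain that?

The comparison depends on both proteins reaching their site of action. Streptolysin O permeabilization was established largely in somatic cells and relies on accessible plasma membrane cholesterol and a cytosolic space open to diffusion. Sperm have little cytoplasm, but their plasma membrane contains ample cholesterol, and the relevant membranes lie immediately beneath it. The pores reach roughly 30 nm across, comfortably larger than even a GST dimer of about 72 kDa.

Unequal entry is conceivable because phosphorylation reduces the domain's positive charge. Yet a few phosphates barely alter its size, and the phosphorylated form would have to be largely excluded for fifteen minutes, from pores that admit its unmodified counterpart, despite a large external reservoir. That is unlikely. The unmodified form may well accumulate more on membranes, but that difference in binding is part of the expected mechanism.

Carryover from the kinase reaction also deserves thought, since PKC activation can promote exocytosis and could mask inhibition. Gel filtration removes ATP and other free small molecules, although it may not separate PKCβII from the fusion dimer. Residual enzyme or lipid activator would have to cancel the effect of 1 µM inhibitor after purification and dilution, which is less likely than simple loss of activity. A mock kinase reaction without ATP, processed identically, would check this.

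The best explanation is that the effector domain inhibits calcium-triggered acrosomal exocytosis when unphosphorylated, and that PKC phosphorylation switches this activity off. The strongly basic domain binds acidic membranes and sequesters PIP2, limiting its availability for phospholipase C signalling and the fusion machinery. Phosphorylation weakens this electrostatic binding and leaves PIP2 available. It also weakens calmodulin binding, so the experiment alone does not identify the target, although rescue with added PIP2 would favour sequestration. The result supports, without proving, a role for endogenous MARCKS as a brake released by PKC.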